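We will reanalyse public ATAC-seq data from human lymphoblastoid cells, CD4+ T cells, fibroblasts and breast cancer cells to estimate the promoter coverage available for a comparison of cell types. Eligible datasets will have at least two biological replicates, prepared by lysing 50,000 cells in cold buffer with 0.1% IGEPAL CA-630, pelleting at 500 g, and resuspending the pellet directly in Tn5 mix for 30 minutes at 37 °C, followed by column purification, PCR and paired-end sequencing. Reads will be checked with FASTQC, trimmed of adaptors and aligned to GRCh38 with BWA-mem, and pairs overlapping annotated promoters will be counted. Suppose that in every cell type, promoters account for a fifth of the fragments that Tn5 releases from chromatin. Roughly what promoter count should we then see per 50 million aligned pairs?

Let's follow a cell through the preparation. Cold IGEPAL opens its membranes within minutes, while its nucleosomes largely stay put, so promoters remain accessible. We spin at 500 g, and mitochondrial material comes down with the nucleus and cell remnants. With no wash, it all enters the Tn5 mix. For the next 30 minutes, the enzyme meets mostly protected nuclear DNA alongside hundreds to thousands of nucleosome-free mitochondrial genomes per cell.

Those mitochondrial fragments survive the column, amplify and pass trimming. Because GRCh38 includes chrM, they also align and enter our denominator. A few percent would hardly matter, but this preparation commonly gives roughly 20–80% mitochondrial reads, depending on cell type. Our one-fifth applies only to the chromatin fragments.

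So we expect 10 million multiplied by the nuclear fraction. With about half the pairs mitochondrial, that is roughly 5 million promoter pairs per 50 million aligned, with a plausible range of 2–8 million before duplicate removal. We should measure the chrM fraction in each dataset, remove those pairs, and compare promoter counts per nuclear pair. Otherwise, differences in mitochondrial carryover will look like differences in promoter accessibility between cell types.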